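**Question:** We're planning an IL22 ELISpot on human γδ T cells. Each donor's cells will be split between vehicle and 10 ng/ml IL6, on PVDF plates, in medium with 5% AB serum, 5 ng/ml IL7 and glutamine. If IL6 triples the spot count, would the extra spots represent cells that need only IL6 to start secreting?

**Best answer:** Donor variation is the familiar objection, but your paired design handles it. The harder issue is claiming "only" when a supplement is also signalling to every cell. A permissive signal can leave cells silent until a second arrives, so its influence never shows in the background count.

With IL7 throughout, your extra spots would include any cells that need both cytokines, inflating the frequency you assign to IL6. I can't say that human γδ cells do this, as the evidence is from one mouse line.

In that line, though, IL7 is a poor IL22 inducer that synergizes with IL6, which no background subtraction can correct. Wash your cells and plate an IL6 series of 0, 1, 10 and 50 ng/ml both with and without IL7. Count viable cells in matched culture wells at 24 hours, and check a positive control under both conditions, so that dead cells aren't scored as nonresponders. Estimate your frequency from the IL7-free wells only if they pass both checks.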